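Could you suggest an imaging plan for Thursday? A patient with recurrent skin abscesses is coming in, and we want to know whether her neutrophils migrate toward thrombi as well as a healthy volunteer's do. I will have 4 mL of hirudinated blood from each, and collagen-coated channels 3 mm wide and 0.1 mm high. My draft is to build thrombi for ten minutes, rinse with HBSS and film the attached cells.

Drop the rinse and film under continuous whole-blood flow. Neutrophils crawl upstream while thrombi keep growing. Rinsing or stopping the pump slows even healthy cells and removes their direction, so your volunteer could look impaired too.

Add 1 µM DiOC6 and 2 µg/mL Hoechst straight to the blood. Perfuse at 100 s⁻¹, which is 30 µL/min in your channels, loading 0.9 mL plus dead volume. Wait ten minutes, then film for twenty without touching the pump. Interpret the patient's tracks only if the volunteer's cells head upstream and lie closer to thrombi than matched random tracks.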